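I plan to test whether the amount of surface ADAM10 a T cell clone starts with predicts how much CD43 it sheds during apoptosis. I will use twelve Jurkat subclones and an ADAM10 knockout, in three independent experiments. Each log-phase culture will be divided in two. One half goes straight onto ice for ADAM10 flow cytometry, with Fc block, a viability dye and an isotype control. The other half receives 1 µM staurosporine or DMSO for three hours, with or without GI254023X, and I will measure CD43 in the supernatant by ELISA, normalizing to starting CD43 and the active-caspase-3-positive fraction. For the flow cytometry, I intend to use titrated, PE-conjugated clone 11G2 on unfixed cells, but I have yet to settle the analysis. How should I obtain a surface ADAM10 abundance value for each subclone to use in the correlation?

The predictor needs to reflect ADAM10 on intact cells before any treatment. Staurosporine and GI254023X could both alter surface levels, but the half I stain sees neither. Keeping it on ice should limit antibody-driven internalization, and leaving it unfixed avoids damaging the epitope or exposing the intracellular pool. Dead cells would bind antibody nonspecifically, but the viability dye removes them from the analysis.

Antibody binding won't tell me how much of the enzyme is active. That is acceptable, because my question is whether starting amount predicts shedding. With 11G2 titrated to saturation, PE intensity should be roughly proportional to accessible surface protein. Larger cells may carry more, but amount per cell is what I set out to test, so I have no reason to divide by scatter.

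Percent positive would be a poor summary. I expect nearly every Jurkat cell to express ADAM10, so clones with quite different amounts would all score close to 100%. The median keeps those differences and resists a few very bright events. It could conceal a mixed population, but that is unlikely in log-phase subclones and would be obvious in the histograms.

For background, each clone's own isotype tube captures its autofluorescence and approximates nonspecific binding. An isotype cannot establish specificity, but the knockout does that job. Subtraction makes more sense than a ratio, since background adds to the signal, and dividing by a small, noisy number could create differences between clones.

That leaves drift between days. If all twelve clones are run together at fixed settings, a change in overall brightness should affect them proportionally, and scaling within each experiment will remove it. A correlation needs only relative values, so absolute molecule counts would add little.

I'm confident the ordinary analysis is right here. I'll gate live singlets, take the median PE fluorescence on the linear scale, and subtract the matching isotype median. I'll divide by that experiment's twelve-clone mean and average the three results for each subclone. Those twelve values go into the correlation, with the knockout serving only as the specificity control.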